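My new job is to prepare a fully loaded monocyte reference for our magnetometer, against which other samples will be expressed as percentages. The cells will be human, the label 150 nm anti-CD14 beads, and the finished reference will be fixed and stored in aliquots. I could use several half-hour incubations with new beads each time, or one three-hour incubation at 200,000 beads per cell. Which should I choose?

The long incubation would spare me spins and lost cells. But it offers more time with the same material, and time only helps while something capable of reacting is left. If a reagent is mostly weak binders with a few strong ones, removing those few brings progress almost to a stop, although the mixture looks untouched.

The strong ones here would be beads with plentiful, well-presented antibody. That is only a plausible account, but I do need to allow for a reference that is merely half full. Every percentage calculated from it would be about doubled.

I'll choose the repeated incubations, since cells can stop loading well below capacity in a suspension where about 95% of beads are still free, and then bind more from a fresh one. I'll use 200,000 beads per cell for 30 minutes at 4°C, pellet for 10 minutes at 300 × g, and replace the suspension each time. Because rounds also add dose and time, I'll include one single incubation matched for both totals. Three rounds is my starting estimate, and I'll fix the reference only once an extra round leaves its iron per cell unchanged.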